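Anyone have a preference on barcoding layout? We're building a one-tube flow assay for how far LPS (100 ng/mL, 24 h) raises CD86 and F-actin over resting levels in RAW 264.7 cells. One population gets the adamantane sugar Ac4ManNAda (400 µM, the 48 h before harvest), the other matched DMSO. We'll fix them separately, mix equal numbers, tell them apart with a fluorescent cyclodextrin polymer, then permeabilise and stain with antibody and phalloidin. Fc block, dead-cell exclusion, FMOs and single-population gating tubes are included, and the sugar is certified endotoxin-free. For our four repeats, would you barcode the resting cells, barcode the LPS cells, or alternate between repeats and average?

The sugar is present at 400 µM, roughly 200 µg per millilitre, which is about two thousand times the mass of LPS, and for twice as long. That says nothing about relative potency, but it is a substantial metabolic load. Complete deacetylation could release up to 1.6 mM acetate, and the label works by putting bulky hydrophobic groups on the surface glycans of a readily activated macrophage line. There is a real risk that it shifts CD86 or actin itself. Endotoxin certification excludes a contaminant and matched DMSO covers the solvent, but neither addresses the compound's own activity. FMOs and gating tubes don't separate that activity from the LPS effect either.

How large would it need to be? Suppose LPS raises F-actin from 100 to 150 units and the sugar adds 25. Barcoding the resting cells gives a ratio of 1.2, and barcoding the LPS cells gives 1.75. Their average happens to land near the true 1.5, but only because I assumed the sugar acts equally on both. If stimulated cells are already at their ceiling, the ratios become 1.2 and 1.5, and averaging loses nearly a third of the rise. The sugar also arrives a full day before LPS, long enough to prime or blunt the response. So alternating cannot be trusted to cancel it, and labelling only the LPS cells is no safer by design.

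The cyclodextrin polymer worries me less, because it meets cells that are already fixed and cannot respond. That points to the way out. The populations are fixed separately anyway, so nothing requires the barcode to be installed while they are alive, and a covalent stain takes about half an hour instead of two days.

I would drop the sugar and polymer, label one population after fixation with an amine-reactive dye in a channel well separated from the other stains, then quench, wash and mix. In the first repeat, include a dyed and undyed split of one fixed sample. If CD86 and phalloidin signals match, keep one layout throughout; if they differ, reduce the dye until they agree.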